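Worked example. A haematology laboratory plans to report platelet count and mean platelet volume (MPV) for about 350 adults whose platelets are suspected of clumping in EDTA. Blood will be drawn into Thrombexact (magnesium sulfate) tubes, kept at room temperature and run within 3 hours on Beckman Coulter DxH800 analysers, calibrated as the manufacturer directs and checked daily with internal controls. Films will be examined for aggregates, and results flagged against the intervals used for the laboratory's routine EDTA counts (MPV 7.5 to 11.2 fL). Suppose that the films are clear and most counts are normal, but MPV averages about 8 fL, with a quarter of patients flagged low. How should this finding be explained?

Let's follow a platelet from the vein to the report. It first meets magnesium sulfate, and we ask whether it gets lost in a clump. If large platelets aggregated preferentially, we would size only the small ones left behind. That would take substantial clumping, though, and clear films with mostly normal counts argue against it.

Next it waits in the tube. In EDTA, a platelet changes from a disc towards a sphere and swells, mostly over the first hour or two. In magnesium sulfate it does not undergo the same change. At the aperture, the electrical pulse depends on both volume and shape, so the same platelet reads smaller from the magnesium tube. Calibration and daily controls cannot remove that difference, because it arises in the sample.

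Finally we compare the number with 7.5 to 11.2 fL, an interval that has the EDTA effect built in. Its midpoint is about 9.35 fL and its implied standard deviation roughly 0.9 fL. Shift that distribution down to 8 fL and a little over a quarter falls below 7.5, much as observed. An anticoagulant difference of roughly 1 to 1.5 fL is plausible, so we need no platelet disorder to explain this.

We should therefore attribute the low flags mainly to applying an EDTA interval to magnesium sulfate samples. We can report the counts, but should suppress the MPV flags until we establish an interval for these tubes, analysers and timings. Paired tubes from healthy donors without clumping would confirm the offset.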